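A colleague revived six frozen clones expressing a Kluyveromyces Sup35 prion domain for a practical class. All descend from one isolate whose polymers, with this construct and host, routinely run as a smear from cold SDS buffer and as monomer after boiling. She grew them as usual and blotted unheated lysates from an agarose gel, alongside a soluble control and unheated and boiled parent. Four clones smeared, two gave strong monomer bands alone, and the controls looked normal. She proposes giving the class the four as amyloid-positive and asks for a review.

Her interpretation is sound. A prion domain from another species does deserve a moment's thought, because an untested one may produce amyloid that remains partly intact in boiling SDS, or that shows up in the gel only after heating. In that situation, a monomer band in an unheated lane would settle little, and a smear in either of two paired aliquots would count.

Here the behavior is already established. The parent's polymers enter the gel without heat and dissolve with it, and she has kept the same construct, host and growth conditions. The conventional procedure applies, and the class protocol can give it as follows.

1. Remove debris with a 10-minute spin at 1,600 g, which leaves large aggregates in suspension.
2. Mix equal amounts of protein with Tris-acetate-EDTA and glycerol loading buffer, reaching final concentrations of 1% SDS and 50 mM DTT.
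3. Let the samples stand at room temperature for roughly 7 minutes, and boil one additional tube of parent lysate for the same period.
4. Resolve the clones and controls on a 1.8% agarose gel made with 0.1% SDS. Transfer everything from the wells downward and probe for the construct.
5. Make sure that the parent smears, that its boiled counterpart collapses, and that the soluble control runs as monomer.
6. Read a smear as retention of the parent's amyloid and a lone monomer band as no amyloid detected under these conditions. Leave any lane without signal unscored until expression, clearing and transfer have been checked.

Her controls meet these requirements, and the strong bands in the two negative clones show that the protein was expressed and transferred. Those clones need no further boiled lanes. She can set them aside and hand out the other four as proposed.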